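Dear student,

Seeing the right nitrogen content, you might think that a polymer made with excess diaminopropane linker was fully crosslinked. Yet it softens at a lower temperature than one made with balanced amounts. Linkers attached at one end probably curl into rings, using up sites without joining chains. A generous treatment can thus defeat its purpose while a routine check looks fine. This brings me to your plan.

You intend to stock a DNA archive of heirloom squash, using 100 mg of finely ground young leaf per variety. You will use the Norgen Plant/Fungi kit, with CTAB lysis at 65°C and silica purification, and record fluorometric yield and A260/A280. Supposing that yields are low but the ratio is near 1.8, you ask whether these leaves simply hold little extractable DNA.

You too would be judging a material at one strong setting, with nothing milder beside it. When side effects grow faster than benefits, that setting understates what is attainable. Your heat is like the surplus linker: meant to help, it may also release mucilage that interferes with column binding. That explanation is unproven, and the chemistry is quite unlike the polymer's. Your A260/A280 is like the nitrogen figure, since it stays much the same whether recovery is good or poor. You could write off perfectly good leaves.

So the conclusion wouldn't follow. With this kit, 65°C lysis recovers only about a third of what room temperature does from young squash. Give the powder ten minutes at about 25°C in 500 µL Lysis Buffer L with 1 µL RNase A, avoiding a cold bench, where CTAB can precipitate. Then finish as usual, and record A260/A230 too, looking for 2.0–2.2.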